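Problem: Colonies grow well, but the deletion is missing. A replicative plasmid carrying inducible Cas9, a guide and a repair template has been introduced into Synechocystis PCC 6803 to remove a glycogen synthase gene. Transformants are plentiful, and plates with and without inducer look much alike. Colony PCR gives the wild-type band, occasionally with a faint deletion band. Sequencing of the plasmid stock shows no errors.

Likely cause: Cutting is too weak to clear roughly twenty chromosome copies. Designs chosen only to avoid leak often fail this way, so screening more colonies rarely helps.

Remedy: Check what drives Cas9 first. PconII designs tend to edit poorly, and riboswitch C is both weak and leaky. Rebuild with Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. Copy both promoter and leader, since their contributions have not been separated.

Suspend three fresh, uninduced transformants separately to an OD730 of 0.2, which also helps expose an individual escape mutant. Plate fivefold dilutions with and without 0.25 mM theophylline, alongside a control lacking Cas9 expression. Expect heavy killing on induction. Extra theophylline tends to cost survivors without improving editing. After 10–14 days, screen green colonies for loss of the wild-type allele, and restreak mixed ones on inducer.

If killing stays slight, redesign the guide. Few loci support this design, so confirm it at yours.

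While rebuilding, add PnrsB driving LVA-tagged MazF, allowing you to cure the otherwise persistent plasmid on nickel.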